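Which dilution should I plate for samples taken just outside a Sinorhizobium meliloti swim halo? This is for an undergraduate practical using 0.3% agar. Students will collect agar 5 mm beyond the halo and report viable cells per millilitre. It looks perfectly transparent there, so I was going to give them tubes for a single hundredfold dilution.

Transparency does not show that cells are scarce, since soft agar can mask swimmers beyond the halo. Around Bradyrhizobium, expect about 10⁷ CFU/ml a few millimetres out and 10⁸ between colonies. Assuming a sharp decline from a visibility threshold can leave you 100-fold low. Your species may differ, so run a pilot at several distances. Thoroughly mix 100 µl of agar into 900 µl of diluent and plate triplicate 20 µl drops spanning 10⁻² to 10⁻⁶ overall. Divide colonies per drop by (0.02 × overall dilution), then give the class dilutions bracketing the countable one.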